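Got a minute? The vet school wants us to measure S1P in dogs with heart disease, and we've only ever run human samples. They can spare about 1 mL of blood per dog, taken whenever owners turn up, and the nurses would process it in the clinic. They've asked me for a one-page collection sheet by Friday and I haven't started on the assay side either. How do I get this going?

Start with a pilot on five or six dogs. Your human LC-MS method should transfer, since S1P is the same molecule. Check spike recovery, dilution linearity and matrix effects in pooled dog plasma, and confirm there's no peak overlapping your internal standard.

On the sheet, ask nurses to fill a 1 mL EDTA tube, invert eight times and spin within 30 minutes at 2000 g for 15 minutes, because blood cells release S1P. They should avoid the buffy coat, respin the plasma and freeze 100 µL aliquots at −80 °C (or −20 °C briefly). Have them record draw, spin and freezing times, haemolysis, haematocrit, last meal, breed and medication.

Before Friday, check their centrifuge so you can give rpm, confirm ethics approval and owner consent, and request healthy controls handled identically.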